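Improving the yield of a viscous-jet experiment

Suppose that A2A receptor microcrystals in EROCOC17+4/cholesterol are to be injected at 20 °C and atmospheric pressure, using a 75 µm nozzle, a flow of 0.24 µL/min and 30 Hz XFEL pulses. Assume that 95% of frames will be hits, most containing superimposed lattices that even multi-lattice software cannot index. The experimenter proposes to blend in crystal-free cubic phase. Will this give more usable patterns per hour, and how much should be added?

With this receptor and matrix, warm injection loses data when hits are scarce. At warm hit rates of about 20% or below, the injector should be run at 4 °C, which nearly doubles indexed patterns and improves merged data more modestly. Here, however, 95% of frames are hits and the overlaps cannot be indexed. Putting more crystals in each shot would reduce the single-crystal yield, so ordinary dilution is correct.

First, estimate the crowding. If crystals arrive independently, their number per shot follows a Poisson distribution with mean m = −ln(1 − H), where H is the hit fraction. For H = 0.95, m is about 3.

Second, calculate the fraction of frames containing exactly one crystal, m × exp(−m). At m = 3, this is about 15%. It peaks at about 37% when m = 1, which corresponds to a hit rate of 63%. A sample well above that hit rate therefore gives more single-crystal patterns when thinned.

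Third, choose the dilution. Bringing m from 3 to 1 requires a threefold dilution, or one volume of sample plus two volumes of crystal-free phase. Treat this as a starting estimate, since clumped crystals do not arrive independently.

Fourth, prepare the blank phase with the same lipid mixture and matching precipitant solution, including any ligand, so that the crystals' surroundings change as little as possible. Mix it gently with the sample in coupled syringes until uniform.

Fifth, reload and collect a short run at the original settings. Check that the hit rate has moved toward 63% and that indexed patterns per collected frame have increased. Add more blank phase if hits remain well above that level with unindexable overlaps, or blend back some stock if they have become sparse.

Finally, follow the merging statistics to decide when the data set is sufficient. For this sample, dilute about threefold and proceed at 20 °C.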